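Cell biologists might assume that comparing drug with solvent is enough to show whether splicing inhibitors suppress stress granules, the RNA clusters of stressed cells. But resting cells have almost none, so suppression is invisible until a stressor is added. Repetition cannot reveal an effect that the conditions never bring out.

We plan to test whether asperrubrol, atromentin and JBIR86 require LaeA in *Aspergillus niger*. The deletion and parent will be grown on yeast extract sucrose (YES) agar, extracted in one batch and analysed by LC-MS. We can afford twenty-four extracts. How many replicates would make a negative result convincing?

Every replicate would share one easy environment, in which a requirement may lapse.

| Granule test | Fungal test |
|---|---|
| Splicing inhibited | LaeA deleted |
| Resting cells | Rich YES agar |
| Suppression missed | Dependence missed |
| Stressor added | Leaner agar used |

Only the logic matches: resting cells lack granules, whereas here both strains make the products. More plates would just strengthen a false claim of independence.

YES bypasses the LaeA requirement for all three compounds, while Czapek yeast autolysate (CYA) agar reveals it. Change the medium before choosing a sample size. Start with six CYA plates per strain, grown for seven days at 25 °C in darkness. Use the other twelve extracts for YES only if you want to document the bypass, and analyse each medium separately.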